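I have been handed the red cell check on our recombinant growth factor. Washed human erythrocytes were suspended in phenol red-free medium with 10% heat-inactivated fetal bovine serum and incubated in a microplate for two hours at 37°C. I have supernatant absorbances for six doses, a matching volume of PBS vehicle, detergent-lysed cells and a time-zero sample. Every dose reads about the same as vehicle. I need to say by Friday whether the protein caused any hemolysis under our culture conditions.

A hasty verdict of "inconclusive, repeat with albumin" would get this plate wrong. That concern belongs to washed cells in protein-free buffer. They can lyse appreciably there, while an added protein can protect them, so the vehicle wells overstate the background and hide weak activity. In that setting I would define zero with matched bovine serum albumin in the same buffer.

Are any of my wells short of protein? No, they all contain 10% serum, including the vehicle wells. The cells already have plenty of albumin around them, so vehicle is a fair zero and I can proceed as usual.

I will average the replicate absorbances and calculate percent hemolysis at each dose as 100 × (A_test − A_vehicle) / (A_detergent − A_vehicle). I will also compare vehicle with time zero to check that the cells held up, and show the replicate spread.

If those checks are satisfactory, I will report no detectable hemolysis over this dose range in medium containing 10% serum. That answers the question I was given.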